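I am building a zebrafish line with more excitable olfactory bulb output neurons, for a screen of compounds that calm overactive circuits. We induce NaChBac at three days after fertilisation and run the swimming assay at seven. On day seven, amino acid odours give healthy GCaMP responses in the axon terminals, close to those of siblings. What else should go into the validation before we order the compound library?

Hold the order until you have counted spikes in seven-day larvae. After four days of channel expression, terminals can give healthy calcium signals even if the neurons scarcely fire, so you could be screening an already quiet circuit. That behaviour is established only for fly Kenyon cells, and your neurons may differ.

1. Obtain somatic whole-cell recordings in vivo from roughly ten cells per group, using identically induced siblings without the channel.
2. Keep cells near −60 mV and deliver one-second pulses from −40 to +100 pA in 10 pA increments. Rescale if sibling cells do not fire consistently.
3. Plot firing rate against current, counting brief spikes and listing plateaus over 100 ms separately. Compare maximum rate and input resistance too, and verify the slow inward current under voltage clamp.
4. If electrodes are impractical, image the cell bodies and average odour ΔF/F over every one, without selecting responders.

Proceed if the same current produces more spikes. If it produces fewer, the line is suppressed, and you should put another construct through these checks.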